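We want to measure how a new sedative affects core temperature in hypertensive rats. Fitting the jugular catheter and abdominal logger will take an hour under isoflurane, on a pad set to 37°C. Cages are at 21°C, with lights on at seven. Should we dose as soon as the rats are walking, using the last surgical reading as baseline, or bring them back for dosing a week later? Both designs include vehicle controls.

Look at where that first baseline comes from: it is a value imposed by equipment. When you withdraw a support and begin a treatment together, whatever follows contains the response to both, especially if the system can't yet support itself.

In your case the pad supplies the baseline, and its removal will pull temperature down just as the sedative starts acting. Change from baseline would credit the drug with cooling that it didn't cause. Subtracting the vehicle curve helps, but it would only tell you what the sedative does to an already chilled rat.

Take the later day. After an hour of isoflurane and minor surgery, rats of this kind lose 2–3°C in a 21°C room, bottoming out near 34.5°C about 45 minutes after waking, even with vehicle alone. Walking and rapid clearance of the anesthetic are no assurance, probably because dilated skin vessels and reduced heat production persist. The return takes a few hours.

On surgery day, place the cages half over a 37°C mat for about six hours. Log every five minutes through 24 hours, and give more warmth to any rat that slips afterward. A week later, record a stable awake baseline, note the cage-side air temperature, and dose through the catheter without anesthesia.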